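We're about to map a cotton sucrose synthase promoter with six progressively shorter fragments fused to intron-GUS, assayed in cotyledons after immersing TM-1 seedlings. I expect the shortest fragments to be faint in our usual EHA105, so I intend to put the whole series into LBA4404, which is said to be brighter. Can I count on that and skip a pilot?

No. LBA4404's roughly fourfold advantage rests on a single promoter and is not established for weak ones. It also induces the wound marker GhWRKY40 more, so a drop between two fragments could reflect the loss of an infection-responsive element.

Test your weakest fragment and 35S intron-GUS in both strains, with promoterless and mock controls. Use at least three seedlings each, plus spares. Keep OD600 at 0.8–1.0, harvest on day five, and include 0.01% Tween 20, which raises EHA105's signal without the extra marker induction that Silwet L-77 brings.

Read activity as 4-MU per minute per milligram of protein, minus the matching strain's promoterless value. Measure GhWRKY40 against GhUBQ7, calculating 2^(−ΔΔCt) over mock.

If the fragment clears background in EHA105, stay there. If it doesn't, and LBA4404 boosts both constructs similarly with tolerable marker induction, move the whole series. If LBA4404 boosts only your fragment, suggesting infection-driven expression, or fails to boost it, map all six in EHA105.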